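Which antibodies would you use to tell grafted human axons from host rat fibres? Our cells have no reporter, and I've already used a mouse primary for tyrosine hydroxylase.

I'd use a human-specific NCAM antibody, such as clone ERIC-1, which labels graft fibres well against rat tissue. STEM121 is an equally established option and gives a good cytoplasmic fill. Human nuclear antigen will identify the cell bodies but won't show axons.

Both ERIC-1 and STEM121 are mouse IgG1, so the easiest route is to take adjacent sections and pair either with rabbit, sheep or chicken anti-TH. Start around 1:100 for ERIC-1 or 1:500 for STEM121, overnight at 4°C, and titrate. Use an anti-mouse secondary cross-adsorbed against rat, because host IgG collects around the track.

If you need the sections you've already stained, check the TH antibody's isotype. Subclass-specific secondaries can work if it isn't IgG1, although any general anti-mouse secondary already applied may capture the new primary. In that case, or if both are IgG1, block with normal mouse serum and then use a directly conjugated human marker.

Include an ungrafted rat section to confirm specificity, and a TH-stained section without the human primary to check for crossover. Confirm double-labelled fibres in single confocal planes, since neighbouring host and graft axons can merge in projections.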